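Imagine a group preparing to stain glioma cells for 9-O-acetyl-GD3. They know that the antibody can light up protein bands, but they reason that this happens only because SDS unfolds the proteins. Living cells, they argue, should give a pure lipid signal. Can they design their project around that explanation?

They cannot rely on it. Binding to denatured protein is possible, but the likelier explanation is that proteins carry sugars resembling the ganglioside's. Remember that in pre-B leukemia cells, where these bands are known, some nucleolin does carry 9-O-acetyl sialic acid. Such sugars could attract antibody on living cells too, so glioma needs checking. My advice is to report the staining as antibody reactivity, and to claim the ganglioside is present only after finding it in a lipid extract, prepared without alkali to preserve its acetyl group.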